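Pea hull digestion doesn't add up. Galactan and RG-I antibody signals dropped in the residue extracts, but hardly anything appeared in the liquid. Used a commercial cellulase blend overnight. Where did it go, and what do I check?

My best bet is that it is in the liquid, but in pieces your assay can't see. Commercial cellulase blends often carry galactanase and pectinase activities. Overnight, these can destroy epitopes or leave fragments too small to stick to an ELISA plate or membrane.

I'd check these in order:

- For overdigestion, incubate potato galactan and RG-I with active and boiled blend, then assay them as usual. Signal loss with active enzyme alone confirms side activity. Try tenfold less enzyme for one to four hours, or use a purified endoglucanase.
- For poor coating, spike galactan into boiled digest and compare it with the same amount in buffer. Low recovery suggests enzyme protein is competing for the plate, so try dilutions from 1:10 to 1:1,000.
- For handling losses, test anything you discarded. Washes carry off loosened pectin, and small fragments stay in the supernatant during ethanol precipitation. If you stopped the digest with heat, that may also have lowered soluble RG-I and arabinogalactan signals, probably by precipitating protein-linked glycans. This is uncertain for pea hulls, so compare heated and unheated buffer-only extracts.

Include hulls incubated in buffer alone, since some pectin dissolves without enzyme. Chill, spin cold and freeze the liquids, thawing just before coating. Digestion may resume in the wells, but only boil them if that comparison shows no loss.

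If it still doesn't add up, hydrolyse the starting hulls, residue and liquid, then measure galactose, rhamnose and galacturonic acid, subtracting an enzyme-only blank. That will locate the material whether or not its epitopes survived.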